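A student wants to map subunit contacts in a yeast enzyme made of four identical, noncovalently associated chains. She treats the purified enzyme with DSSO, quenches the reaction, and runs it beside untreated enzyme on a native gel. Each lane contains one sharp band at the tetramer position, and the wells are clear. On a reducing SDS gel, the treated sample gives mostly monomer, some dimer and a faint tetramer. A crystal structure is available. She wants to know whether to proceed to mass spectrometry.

**Question 1. Does anything on the native gel call for further investigation before she accepts the batch?**

No. Extra investigation is needed when treatment produces new subcomplex bands. A weakly associated complex can separate during electrophoresis after DSSO treatment while staying whole in solution, although how often this happens is unknown. In that situation she would compare treated and untreated protein by size-exclusion chromatography before discarding anything. Her treated lane, however, contains only tetramer. There is no apparent dissociation to explain, so she can take the gel at face value and continue.

**Question 2. Should the strong monomer band on the SDS gel stop her?**

It should not. SDS separates any chains that are not covalently joined, and an intact tetramer may carry most of its links within individual chains. She needs neither monomer depletion nor a strong tetramer band. Adding reagent would not bridge a contact that lacks suitable residues anyway.

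**Question 3. How should she take the sample through to a list of contacts?**

First, she should complete the SDS comparison by running treated and untreated enzyme under both reducing and nonreducing conditions. This distinguishes DSSO links from existing disulfides.

Next, she should excise the monomer and oligomer bands from the reducing gel, digest them separately, and analyze each by mass spectrometry. Links in the monomer lie within one chain. She should assign a link between chains only when extracted ion intensities confirm that it is present in an oligomer and absent from the monomer, because searches often miss peptides that are there.

Finally, she should map the links onto the crystal structure. Most should span no more than about 26 Å between alpha carbons. Longer ones suggest flexibility, model error or contaminating conformations, while a contact with no links may still exist.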